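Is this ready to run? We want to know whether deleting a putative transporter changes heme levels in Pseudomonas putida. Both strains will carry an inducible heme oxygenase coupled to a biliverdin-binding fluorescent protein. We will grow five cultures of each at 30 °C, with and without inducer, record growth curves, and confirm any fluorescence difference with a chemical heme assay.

All your checks are made on cells that contain the reporter. When a probe acts on living material, the controls become treated samples too, and can agree without showing the native state. Immunologists meet this with an adamantane-bearing sugar, meant just as an attachment handle on macrophages, which itself makes the cells stickier and more mobile.

Your reporter consumes heme, and promoters leak. A trace of enzyme might disturb the mutant differently from its parent while growth looks normal. In P. aeruginosa, a mutant's deficit can be chemically real, persist without inducer, and still become a surplus when the sensor is absent. Leakage is an unproven explanation, and in your species the problem is only a suspicion, but you could assign the transporter the opposite of its real effect.

So add one pair before starting, because leaving out inducer doesn't make a strain sensor-free. Grow mutant and parent with empty vector alongside the rest, with the same heme supply and harvest time. Measure heme chemically in all six groups, normalize to biomass, and calculate mutant over wild type for each condition. If the sensor is harmless to the comparison, the ratios should agree. Attribute only the empty-vector ratio to the deletion.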